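In cultured cells, a small actin-binding protein fused to a larger fluorescent tag can rescue its own knockdown yet fail to replace a paralog that the untagged protein replaces in the same assay. If you validate the fusion by self-rescue and then trust its failed cross-rescue, you can wrongly conclude that the native protein cannot substitute.

This happens with virally expressed human ADF in rat MTLn3 tumor cells. ADF-mRFP corrects the increased wound migration caused by ADF depletion, but only the untagged form of ADF reduces wound and transwell migration after cofilin-1 depletion. The tag may lower activity or access to binding partners, or the untagged construct may simply produce more protein. Either way, the principle is general: self-rescue shows only that a construct suffices for one job at one dose.

Some cross-rescues fail with or without the tag. Both forms of ADF fail to replace cofilin in adhesion, and both tagged and untagged cofilin fail to replace ADF in migration. A smaller tag or a different expression level might change the outcome, and how often other fusions hide redundancy isn't established. Include the untagged protein by default, since it can reveal substitution that the fusion misses and costs only one extra construct per paralog.

To ask whether A replaces B, express knockdown-resistant, untagged A beside its fusion in B-depleted cells. Include control cells, unrescued cells and rescue with B. Compare both forms of A on an immunoblot with an antibody against A, and judge each direction and readout separately.

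If only untagged A rescues, drop the non-redundancy claim for that readout and continue with untagged protein. This shows substitution at the expressed dose, which need not hold at native levels. If untagged A is more abundant than the fusion, match doses before blaming the tag.

A fusion alone is enough when you need self-rescue only to show that a knockdown phenotype is on-target, and a successful cross-rescue shows that the fusion can substitute at that dose. When its cross-rescue fails, report a B-specific function for that readout only if untagged A also fails despite adequate expression and self-rescue, while B succeeds. If you cannot test untagged A, limit your conclusion to the fusion.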